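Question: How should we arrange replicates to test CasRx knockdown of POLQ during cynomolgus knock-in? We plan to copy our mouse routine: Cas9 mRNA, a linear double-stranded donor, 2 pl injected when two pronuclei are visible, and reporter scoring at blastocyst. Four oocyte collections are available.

Best answer: Replication cannot rescue timing that suits only the species it was copied from, so check that first. Trouble arises when a mouse routine waits for cleavage. On present, limited evidence, cynomolgus knock-in falls sharply at two cells and further at four, although genome activation is closer. The cause is unknown.

Your routine injects at two pronuclei, so it already uses zygotes, the preferred monkey stage. Keep it.

Divide each of the four collections between POLQ and control guides, using 100 ng/µl CasRx mRNA and three or four guides at 50 ng/µl each. Confirm knockdown by quantitative RT-PCR, sequence both junctions, and compare positive blastocysts per injected embryo within collections.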